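Young, exponentially growing *Mycobacterium tuberculosis* cultures stained with calcein violet-AM and Sytox green, then pelleted and fixed, read about 90–95% calcein-only by flow cytometry, with few Sytox-only cells. It is tempting to accept a low live fraction, blaming the waxy envelope or fixation, but that sets the baseline too low. After about four days in culture, the calcein-only fraction falls, mainly because cells become double-positive, a shift that begins while colony counts are still rising.

This is a workable procedure:

1. Prepare unstained, single-stained and heat-killed controls. Include age-matched untreated cultures at every time point to separate drug effects from ageing.
2. Freshly dissolve one calcein violet-AM aliquot (Invitrogen C34858) in 25 µl DMSO. Add 0.5 µl of this and 1 µl of 20 µM Sytox green to 100 µl of culture. Incubate for 1 hour at 37°C in darkness.
3. Spin at 2,885 × g for 2 minutes and resuspend in HBSS with 4% formaldehyde for 30 minutes. Follow locally validated inactivation rules before removing samples from containment.
4. Collect 10,000 events, gating on scatter. Read calcein with 405 nm excitation and a 450/50 filter, and Sytox with 488 nm and 530/40.
5. Set the calcein threshold from unstained cells. Draw the live gate's Sytox boundary around stained, young, untreated cells, and the dead gate around stained heat-killed cells.
6. Keep colony counts after antibiotic exposure. Inferring culturability from calcein is unsafe, because cells can stay positive without forming colonies.

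Esterases convert calcein-AM into a trapped fluorescent product, while Sytox enters only through compromised membranes. The clean baseline likely reflects ready loading and preservation of both stains. This gating works on young cultures whatever the cause.

If your system differs or your baseline is low, check that young cells, heat-killed cells and an equal mixture read as about 90% live, almost none live and about half live under the same gates. If they do not, examine gates, culture age, dye freshness and clumping.

This baseline holds for chemostat-derived H37Rv during its first four days in shaken CMM Mod2 medium, started at OD540 0.05. H37Ra, clinical isolates, other mycobacteria, 7H9 cultures and clumpy samples are untested, so treat it there as a provisional expectation.

By default, stain before fixing, expect about 90–95% calcein-only cells from a young culture, and troubleshoot a much lower reading.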